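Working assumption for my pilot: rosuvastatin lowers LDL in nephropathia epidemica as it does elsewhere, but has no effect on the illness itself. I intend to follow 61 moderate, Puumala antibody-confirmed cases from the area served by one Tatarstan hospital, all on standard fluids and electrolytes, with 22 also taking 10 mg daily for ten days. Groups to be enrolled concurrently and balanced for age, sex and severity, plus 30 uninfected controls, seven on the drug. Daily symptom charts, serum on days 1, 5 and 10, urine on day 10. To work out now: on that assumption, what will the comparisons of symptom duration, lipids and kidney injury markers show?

The obvious expectation is that rosuvastatin changes lipids and leaves the illness alone. LDL and total cholesterol should be similar between patient groups at baseline, then lower with treatment by day 5 and more clearly by day 10, with LDL roughly 30 to 45% below untreated values. Treated uninfected controls should also show a fall. Acute infection itself shifts lipids, so the comparison is between groups on the same day.

Different virus strains could create a false symptom effect, but only if they differed appreciably in virulence and were unevenly distributed between groups. These are Puumala cases from one catchment, enrolled concurrently, all moderate and balanced for severity. Nothing links strain to treatment, so it should add only ordinary patient-to-patient variation.

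The expectation holds. Fever, pain and other symptoms should last about equally long in the 22 treated and 39 untreated patients. Kidney injury markers should be raised relative to uninfected controls, with creatinine easing during recovery, and similar in both patient groups. The clear treatment difference will be lower LDL and total cholesterol.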